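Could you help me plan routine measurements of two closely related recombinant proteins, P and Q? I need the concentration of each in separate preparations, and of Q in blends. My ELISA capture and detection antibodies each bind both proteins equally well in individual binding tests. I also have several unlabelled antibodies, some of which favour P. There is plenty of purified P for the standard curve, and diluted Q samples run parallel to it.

Your binding tests used one antibody at a time, so none examined detection after capture. Captured variants can respond severalfold differently, possibly through conformational changes, while giving parallel curves. The mechanism is unproven, and your pair's bias must be measured.

Calibration matters most. Purify both proteins using your samples' host and process, and assign concentrations by A280. Run both series in sample matrix on one plate, fit four-parameter logistic curves, and check parallelism. At each dilution, divide Q's reading against P by its known concentration. Unless this ratio is within your tolerance of one, each protein needs its own standard. Verify known additions at about five levels over several days.

For blends, use a Q-specific antibody if you have one. Otherwise, capture both proteins, mask P with an unlabelled antibody, wash, and detect. Screen that entire sequence by biolayer interferometry for a blocker that stays on P, leaves Q quickly, and competes with the detector. This requires an antibody that really distinguishes them. Titrate it until P alone reads blank, then confirm Q recovery against the Q standard at several blend ratios.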